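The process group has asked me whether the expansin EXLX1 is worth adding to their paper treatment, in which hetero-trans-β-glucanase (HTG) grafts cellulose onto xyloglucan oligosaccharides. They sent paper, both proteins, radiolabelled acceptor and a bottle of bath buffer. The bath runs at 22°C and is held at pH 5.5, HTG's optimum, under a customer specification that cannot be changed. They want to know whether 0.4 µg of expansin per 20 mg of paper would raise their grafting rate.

The counts in this assay arise when HTG cuts a cellulose chain and joins it to a labelled acceptor, leaving radioactivity that alkali cannot wash away. Expansin may raise them by making more chains reachable. That help can be negligible at HTG's optimum yet appear on either side, so a single pH misleads when the question is whether the proteins can cooperate at all, or which conditions suit the pair.

Here the bath is fixed at 5.5. A gain at 4.5 could never be used, and an absence of gain at 5.5 would be the true answer for this process. I will do the straightforward comparison in their buffer.

First I will check that a scaled-up mixture containing both protein stocks still reads 5.5. A time course on their paper will then give me a sampling point at which incorporation is linear.

Next I will wet six 20 mg pieces with 0.4 µg expansin each and six with matched storage buffer. All will receive the process dose of HTG and 1 kBq acceptor, with equal final volumes, and sit at 22°C. Blanks with inactivated HTG and controls with only expansin will run alongside.

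Formic acid will end the reactions. Wearing a face shield and using alkali-resistant vessels, I will wash the pieces in 6 M NaOH for 12 hours at 20°C, followed by an hour at 100°C. They then need an overnight rinse in running water before drying and counting.

Finally I will subtract the blanks and work out the rate difference and ratio, with their uncertainty. If the interval excludes a gain worth paying for, I will advise leaving EXLX1 out. If it shows a worthwhile gain, I will recommend a bath trial. Either way, my report will state that the conclusion applies to this dose in this bath.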